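A confocal focus is about 2 µm deep, and a cell membrane about 10 nm thick. Today's reading points out that fluorescence fluctuations attributed to surface receptors therefore include receptors moving beneath the surface. More broadly, a measurement that cannot resolve a boundary assigns the neighbours to the target.

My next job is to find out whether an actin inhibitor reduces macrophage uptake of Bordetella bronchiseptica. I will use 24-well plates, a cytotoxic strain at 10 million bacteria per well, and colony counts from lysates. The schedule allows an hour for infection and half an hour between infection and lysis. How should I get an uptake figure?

My lysate is like that deep focus, taking in both sides of the membrane. Attached bacteria would count as engulfed, and an effective inhibitor could look feeble. Unlike fluctuations, colonies offer no separate components to fit, so I must kill the outsiders first.

For this organism, 30 minutes of gentamicin can require about 1 mg/mL, ten times the enteric standard. Only about 0.01% of input may be recovered from inside, so nearly complete killing won't do. As my strain may differ, I'll treat the full inoculum without cells at 0.25 to 2 mg/mL, wash, plate it all, and take the lowest dose that consistently gives blank plates. I'll infect without centrifuging, to keep the macrophages intact and the drug outside.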